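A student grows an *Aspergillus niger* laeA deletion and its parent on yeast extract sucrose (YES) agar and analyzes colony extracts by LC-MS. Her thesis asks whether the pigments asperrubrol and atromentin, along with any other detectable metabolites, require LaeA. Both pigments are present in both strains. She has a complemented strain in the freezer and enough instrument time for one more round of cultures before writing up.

**1. Can she conclude that the pigments are independent of LaeA?**

No. She has shown only that they can be made without it on YES. This medium bypasses the requirement for both pigments and for JBIR86, by an unknown mechanism. All three need LaeA on Czapek yeast autolysate (CYA) agar. CYA supports nearly as many compounds and reveals dependence that YES conceals, so her remaining round belongs on CYA.

**2. How should she carry out that round?**

For one liter, she combines 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar with water, then autoclaves and pours it. She grows replicate plates of the parent, deletion and complemented strains in the dark at 25 °C for seven days, and measures culture pH. She extracts three plugs from each plate with ethyl acetate, dichloromethane and methanol, evaporates the solvent and takes up the residue in methanol. After LC-MS, she compares areas in both directions, including peaks the parent lacks, such as aspernigrin A.

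With spare capacity, she could add liquid nitrate minimal medium, where BMS-192548 rises sharply without LaeA. It cannot substitute for CYA, because she should expect atromentin and JBIR86 only on agar.

**3. What may she claim afterward?**

A compound lost on CYA and restored by complementation requires LaeA on CYA. She should report her YES results separately and label compounds missing from both parent and mutant as untested. Because the mutant acidifies poorly, excluding an indirect pH effect would take a repeat at controlled pH. Knowledge of the bypass comes from one lineage and one agar incubation time, so if an expected loss fails to appear, she should try a leaner medium before claiming independence.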